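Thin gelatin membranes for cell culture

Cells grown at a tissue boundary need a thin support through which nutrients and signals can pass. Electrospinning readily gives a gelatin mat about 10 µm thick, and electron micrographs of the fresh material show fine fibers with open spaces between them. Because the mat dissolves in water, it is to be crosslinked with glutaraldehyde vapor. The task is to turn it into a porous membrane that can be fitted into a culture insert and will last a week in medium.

The usual approach is to frame the bare mat and hang it over aqueous glutaraldehyde, but that vapor is very humid, and damp gelatin fibers can swell and merge. The frame only helps handling. Weakening the solution gives a membrane that dissolves within a day or so.

The remedy is to spin the gelatin onto a much thicker mat of polyvinylpyrrolidone (PVP) fibers and crosslink the two together. The PVP collapses into a film. Rather than flooding the pores, it appears to take up moisture while the gelatin keeps its shape and diameter. It then supports mounting and washes away.

1. Spin about 175 µm of PVP (1.3 MDa, 10% w/v in ethanol), starting at 5 mL/h and 10 kV, near 30 °C and 20% relative humidity.
2. Spin the gelatin directly onto it, calibrating thickness against dispensed volume. Keep the stack in a desiccator.
3. Working in a fume hood, seal the stack over 25% glutaraldehyde for 90 minutes at room temperature.
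4. Clamp it dry into the insert, with gelatin on the seeding side. The backing is brittle, so avoid sharp bends.
5. Immerse it to dissolve the PVP, quench in 2 M glycine for four hours, wash twice in buffered saline, and equilibrate in medium. Ethanol also dissolves PVP, so disinfect only after clamping.
6. Image both faces of a dry, crosslinked offcut, expecting fibers above and a film below. Compare about 100 gelatin fiber diameters with those of untreated material.
7. Measure any mechanical properties wet and free of PVP, since the dry stack can be ten thousand or more times stiffer.

The evidence is limited, the mechanism is inferred, and the size of the benefit is unknown. Include a gelatin-only mat in the first run, holding chamber volume and mat area constant.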